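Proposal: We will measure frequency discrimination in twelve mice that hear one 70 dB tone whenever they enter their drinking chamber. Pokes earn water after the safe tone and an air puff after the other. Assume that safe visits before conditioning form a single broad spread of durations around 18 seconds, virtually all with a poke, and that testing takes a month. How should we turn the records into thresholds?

Review: Letting every entry create a trial can mix two behaviours, and one that ignores the stimulus will dilute one that follows it. In such chambers, fleeting visits that are probably not attempts to drink get scored as withholding, which inflates false alarms, lowers d′ and raises thresholds. That requires a separate population of brief, pokeless visits, however, and your stated baseline has none.

Score every visit, with no duration cutoff. For each mouse and frequency difference, calculate withholding as (pokeless visits + 0.5)/(visits + 1), giving H for punished visits and F for safe visits on the same days. Convert both to normal deviates, and report where d′ = z(H) − z(F) crosses 1.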